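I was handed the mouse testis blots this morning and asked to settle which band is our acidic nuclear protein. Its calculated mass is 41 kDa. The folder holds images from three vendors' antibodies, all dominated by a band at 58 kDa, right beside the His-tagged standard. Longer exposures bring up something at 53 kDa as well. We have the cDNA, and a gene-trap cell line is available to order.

I'm tempted by 58, but how many independent reasons do I have? If all three vendors immunised with the same stretch, their antibodies could share one cross-reaction. The standard doesn't rescue the argument, because a tag can retard a protein beyond its added mass. Brightness could simply mean that the wrong protein is plentiful. So 53 stays in play.

I'll read the datasheets and, if the immunogens overlap, buy an antibody to the opposite end. I'll transfect the cDNA with and without its tag, include empty vector, and probe for the protein itself. The tag-free lane will be my ruler.

What will really decide this is removing the protein. That gene trap might still make full-length transcript, so I must check it by RT-qPCR and use a knockdown if it leaks. Then I'll load depleted and parental lysates equally and follow each band with each antibody.

I want one that fades throughout and matches my ruler. Being lower earns 53 nothing by itself. If neither passes, I'll leave both unnamed.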